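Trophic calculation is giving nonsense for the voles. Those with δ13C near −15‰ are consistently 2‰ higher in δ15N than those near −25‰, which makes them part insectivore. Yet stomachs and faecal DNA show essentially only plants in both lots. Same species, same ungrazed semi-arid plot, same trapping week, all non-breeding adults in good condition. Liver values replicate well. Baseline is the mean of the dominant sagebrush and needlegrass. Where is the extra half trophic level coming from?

Most likely it comes from your baseline. Sagebrush and needlegrass are both C3, but voles at −15‰ are eating mostly C4 (or CAM) plants. In semi-arid grassland, wild C4 herbs can be naturally higher in δ15N than neighbouring C3 herbs. Your groups differ by roughly 70 percentage points in C4 intake, so plants about 3‰ higher would explain the gap. That is plausible but doesn't hold everywhere, so check your plot.

1. Check the faecal DNA for what that group eats, particularly amaranth, saltbush, Russian thistle, C4 grasses or cactus.
2. Measure those plants, about five to ten each, using the parts eaten and sampling where the voles feed. Stomach contents offer a quicker check: a similar liver-to-stomach offset in both groups points to the baseline.
3. Recalculate with a two-source baseline, weighted by each vole's δ13C-derived diet and the plants' nitrogen contents.

If the foods don't differ in δ15N, consider protein quality altering discrimination. Amino acid δ15N (glutamic acid versus phenylalanine) would then help check trophic position.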